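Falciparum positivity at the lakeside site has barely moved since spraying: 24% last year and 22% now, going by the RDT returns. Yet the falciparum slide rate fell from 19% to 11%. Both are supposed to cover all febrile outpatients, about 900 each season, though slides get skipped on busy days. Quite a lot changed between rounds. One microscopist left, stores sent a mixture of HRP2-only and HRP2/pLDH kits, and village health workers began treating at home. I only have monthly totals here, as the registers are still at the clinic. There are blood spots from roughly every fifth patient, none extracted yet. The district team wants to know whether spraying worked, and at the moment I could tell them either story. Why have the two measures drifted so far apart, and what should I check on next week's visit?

My best bet is that home treatment is widening the gap. HRP2 lingers for weeks after parasites clear, so recently treated patients arrive RDT-positive but slide-negative. Next I'd suspect missed infections since the microscopist left, then skipped slides, which lower the rate if busy days fall in peak season. The kit mixture matters mainly if staff record pan-only lines as falciparum. HRP2 deletions would push the gap the other way.

Before going, compare monthly slide counts and positivity with the date of each change. At the clinic, photograph both years' registers and recalculate using only patients with both tests. If the extra gap disappears, skipped slides explain it. Otherwise, match RDT-positive, slide-negative patients to village treatment records, and watch staff read each kit.

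Bring back the discordant slides and some concordant ones for blinded expert rereading, plus the spots for species PCR. Parasites on rereading mean microscopy needs retraining, while negative slides and PCR after treatment favour lingering antigen. Weak PCR positives could fit either. If slides weren't kept, run all 180 or so spots per season, if both years' survive.

Tell the district that infection may have fallen, but the effect of spraying is unproven. Ask for figures from an unsprayed clinic that also has home treatment, since that is your fairest comparison.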